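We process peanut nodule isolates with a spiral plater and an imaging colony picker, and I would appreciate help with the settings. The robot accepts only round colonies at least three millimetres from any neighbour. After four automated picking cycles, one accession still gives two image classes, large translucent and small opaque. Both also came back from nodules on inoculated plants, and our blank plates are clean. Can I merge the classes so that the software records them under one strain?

Keep the classes separate for now. Your camera measures the shape and spacing of grown colonies, but cannot tell how many cells founded them. Two attached organisms can land together, form a round colony and be transferred together in every cycle. They can share a nodule too, and clean blanks say nothing about partners already in the sample. Take this accession through the following plan as a suspected mixture.

1. Run BOX-PCR on a minimum of three separately grown cultures. Major pattern changes suggest mixed growth, but give little weight to one band.
2. Add a manual dispersal stage, which matters more than any picker setting. Transfer one colony to buffer containing sodium deoxycholate and vortex on maximum for five minutes. No standard concentration exists, and the advantage over vortexing alone is unproven, so include several dilute concentrations and a detergent-free sample. Select a condition in which both classes remain viable. Otherwise, selective killing could pass for separation.
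3. Send dilutions to the plater and delay final imaging until at least day seven, so that slow growers are represented. Have the robot collect several colonies per class.
4. Replate those lines and check that each stays in one class and fingerprints reproducibly.
5. Apply each line singly to peanut plants, with uninoculated plants as controls. Nodules from a pure line should yield its class alone. Store non-nodulating lines as possible companions.
6. Obtain 16S identifications, supported by MALDI-TOF or housekeeping genes. Compare fingerprints as well, because two strains can carry the same species name. Screen unexpected nodulators for nodC and nifH.

Assign separate accession numbers if the lines breed true and are genetically different, and repeat any assays done on the parent culture. Consider merging the classes only if they match genetically, particularly if thorough dispersal still gives rise to both. In the meantime, flag the record as having two colony types with purity undetermined.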